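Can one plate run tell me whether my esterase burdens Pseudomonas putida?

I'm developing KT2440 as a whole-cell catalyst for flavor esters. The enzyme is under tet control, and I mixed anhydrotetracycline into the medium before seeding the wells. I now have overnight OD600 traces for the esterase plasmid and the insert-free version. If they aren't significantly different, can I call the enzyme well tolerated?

You could end up approving an enzyme that stops growth, because both sets of wells might be inhibited. In E. coli, anhydrotetracycline present from seeding can hold back empty-vector cells while leaving plasmid-free cells untouched. A harmful protein then has little room to stand out. Waiting until OD600 0.5 can remove that background and still expose arrest.

I don't know whether your Pseudomonas system behaves likewise, so test it. Raise at least three separate cultures of each strain to 0.5, using cuvette-equivalent OD, and only then divide them into inducer and solvent portions. The E. coli starting dose is 0.2 µg/mL.

Look at the insert-free pair first. Those traces should lie together. If they don't, try a smaller or later dose and make sure esterase is still produced.

Next, count doublings over a fixed interval, perhaps two hours, as log2(end OD / OD at division). Take induced minus solvent for each culture. A more negative difference with esterase indicates inhibition. Equal differences still leave slow effects possible.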